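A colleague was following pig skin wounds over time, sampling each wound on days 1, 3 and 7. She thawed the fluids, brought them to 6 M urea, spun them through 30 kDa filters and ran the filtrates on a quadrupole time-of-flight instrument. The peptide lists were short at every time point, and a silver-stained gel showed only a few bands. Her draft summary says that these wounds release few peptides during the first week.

The summary is premature. Wound fluid filtered in urea alone gives up its peptides poorly, possibly because they stick to retained proteins or the membrane. The gel and spectrometer examined the same filtrates, so their agreement cannot exclude that loss, and no instrument can identify what never passed the filter.

She should return to one unfiltered sample and take three 100 µL aliquots. Each receives 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4. One also gets RapiGest to 0.05% final, another gets trifluoroacetic acid to 0.1%, and the third gets nothing more. After 30 minutes at room temperature, she should spin them through rinsed 30 kDa regenerated cellulose filters for 30 minutes at 14,000 g, wash with 100 µL of matching buffer, and pool each wash with its filtrate.

More bands and more unique peptides with an additive would show that extraction was limiting. Evidence for the recipe is narrow, so her own counts should decide the buffer for the series. Meanwhile, her summary can describe only what urea recovered.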